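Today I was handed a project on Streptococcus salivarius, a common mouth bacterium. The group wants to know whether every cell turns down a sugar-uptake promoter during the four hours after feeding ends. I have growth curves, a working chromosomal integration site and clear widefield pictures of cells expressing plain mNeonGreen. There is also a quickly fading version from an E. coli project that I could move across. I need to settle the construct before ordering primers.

A hasty result could label cells switched off when they were never visible. That borrowed construct has an ASV degradation tag, which nearly erases single-copy mNeonGreen images in S. pyogenes. There, the supposedly stable LDD ending preserves visibility and loses about half its signal in three hours without translation. My species may differ, so I will build both endings on its own ssrA tag. I will check growing cells against a promoterless control first, then block translation and keep the mildest visible version that fades by about half within my four hours.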